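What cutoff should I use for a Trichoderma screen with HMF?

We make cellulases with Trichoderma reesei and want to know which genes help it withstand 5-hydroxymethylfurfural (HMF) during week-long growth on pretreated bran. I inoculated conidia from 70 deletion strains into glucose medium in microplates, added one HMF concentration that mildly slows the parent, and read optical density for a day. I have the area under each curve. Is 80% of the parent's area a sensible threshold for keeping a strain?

Best answer: Your fungus has to spread through bran for a week, but all your measurements come from its first day submerged. Early absorbance may say little about sustained hyphal extension. With furfural, a Neurospora deletion can appear normal in wells and be distinctly sensitive on agar. If that happens in your collection, no absorbance cutoff will recover the missing strains. The evidence is narrow and may not carry over to Trichoderma or HMF, so find out by taking all 70 through both formats.

1. Titrate the parent separately in broth and on agar. The furfural series of 0, 15, 30 and 60 mM is only a first guess for HMF. Pick a moderate dose and a strong one, because your mild dose alone could conceal differences.
2. Use the same carbon source throughout the comparison.
3. Spot equal numbers of conidia on agar with and without HMF. Include the parent and make three independent replicates. Track radius for several days, and keep plates that look stalled. Log when growth starts and fit the rate from there.
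4. Work out S = (mutant rate with HMF / mutant rate without) / (parent rate with HMF / parent rate without). This corrects for strains that are simply slow, and sensitive ones fall below one.
5. Alongside, read wells every 15 minutes for about 20 hours, or longer if the parent needs it. Remove matched blanks and starting absorbance. Replace area, which mixes two effects, with the extra time HMF adds before detectable growth and with 1 − treated/untreated final absorbance.
6. Let the parent's replicate spread set each threshold. One reproducible defect in either format is enough to keep a strain.
7. Complement hits under the conditions that revealed them. Check germination at four and six hours, adding later counts if needed, and consider constitutive expression.

Finally, retest the hits on bran, since tolerance on glucose may differ.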